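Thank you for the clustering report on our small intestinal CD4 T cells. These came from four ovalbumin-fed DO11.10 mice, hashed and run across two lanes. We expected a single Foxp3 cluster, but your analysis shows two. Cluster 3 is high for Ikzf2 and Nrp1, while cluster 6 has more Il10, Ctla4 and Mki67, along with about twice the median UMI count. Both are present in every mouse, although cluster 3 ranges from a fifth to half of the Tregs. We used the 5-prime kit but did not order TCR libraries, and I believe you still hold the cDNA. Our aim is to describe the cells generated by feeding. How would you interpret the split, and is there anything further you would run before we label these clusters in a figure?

Cluster 3 most likely contains pre-existing Tregs, and cluster 6 is the better candidate for cells responding to feeding. Assuming your mice are Rag sufficient, endogenous TCR alpha chains allow thymic Tregs to develop without ovalbumin. However, cluster 6 could include those same cells after activation, and Ikzf2 and Nrp1 do not prove origin, since gut-induced Tregs can express both.

I would do three things:

1. Check cluster 6 for doublets using hashes, doublet scores and mixed lineage markers, then recluster with matched depth and cell cycle regression. Proliferation could readily explain the doubled UMIs, so avoid filtering on counts alone.

2. Make TCR libraries from the cDNA, once we confirm enough remains. These retain the cell barcodes and need no new mice. Endogenous alpha chains concentrated in cluster 3, with mainly transgene-only cells in cluster 6, would support induction. Shared endogenous clonotypes would suggest two states of one population. Compare within each mouse, remembering that alpha chains drop out more in shallower cells.

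3. Compare fed and unfed mice on the same base diet by flow for KJ1-26, Foxp3, Helios and Ki-67. A naive Foxp3-negative cell transfer would give the firmest evidence of conversion. Rag-deficient DO11.10 mice are an alternative, but can have substantial gut Treg frequencies without ovalbumin, probably from cross-reactive food or microbial antigens. This is not seen in every colony, so check percentages and counts in unfed intestine first.

If the figure cannot wait, use "Ikzf2+ Nrp1+ Tregs" and "Il10+ proliferating Tregs", show proportions per mouse, and reserve "induced" until you have that evidence.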